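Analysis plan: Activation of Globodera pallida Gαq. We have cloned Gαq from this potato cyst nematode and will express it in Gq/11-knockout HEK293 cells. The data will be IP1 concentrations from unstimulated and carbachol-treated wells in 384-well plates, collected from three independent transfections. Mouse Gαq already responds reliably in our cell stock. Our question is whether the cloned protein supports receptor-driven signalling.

The primary condition will combine Gαq with both RIC-8A and M3. A nematode Gαq may give no signal alone or with either helper, yet respond when both are present. Sequential optimization could therefore reject two necessary components.

Each 10 cm dish of 2.8 million cells will receive 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine. The joint requirement rests on one protein and one receptor, and findings elsewhere are mixed. We will check it using parallel arms that omit either helper or both. Every arm will have a matched control without Gαq. Mouse Gαq will validate the assay only.

At 48 hours, we will stimulate 50,000 cells per well in LiCl buffer for 40 minutes at 37 °C, titrating carbachol to 100 µM. Response is defined as stimulated minus unstimulated IP1. An arm passes if its response increases with dose and exceeds its control across all three transfections. If none passes, we will examine expression and localization before concluding that the protein is inactive.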